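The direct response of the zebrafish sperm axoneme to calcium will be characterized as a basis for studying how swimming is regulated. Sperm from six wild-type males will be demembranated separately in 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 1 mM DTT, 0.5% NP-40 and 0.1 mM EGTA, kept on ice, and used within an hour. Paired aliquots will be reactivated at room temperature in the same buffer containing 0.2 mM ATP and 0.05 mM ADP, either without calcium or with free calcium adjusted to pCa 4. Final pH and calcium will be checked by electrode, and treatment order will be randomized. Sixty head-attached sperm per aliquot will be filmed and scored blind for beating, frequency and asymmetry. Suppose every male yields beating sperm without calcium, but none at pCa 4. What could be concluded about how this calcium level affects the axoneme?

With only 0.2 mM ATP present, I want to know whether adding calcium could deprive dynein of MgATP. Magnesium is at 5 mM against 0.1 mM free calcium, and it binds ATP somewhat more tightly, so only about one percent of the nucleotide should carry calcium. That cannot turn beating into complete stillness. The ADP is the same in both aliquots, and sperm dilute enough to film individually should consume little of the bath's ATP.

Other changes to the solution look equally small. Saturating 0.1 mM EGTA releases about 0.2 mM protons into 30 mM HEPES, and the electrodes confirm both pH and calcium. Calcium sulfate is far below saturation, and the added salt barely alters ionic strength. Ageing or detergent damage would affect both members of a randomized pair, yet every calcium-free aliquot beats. All of this compares the aliquots at a single ATP concentration, and experimental results suggest that this choice can be troublesome. Zebrafish axonemes can fail to reactivate because ATP is too high, particularly when calcium is present. Although 0.2 mM sounds modest, it can abolish beating at pCa 4 while leaving some in EGTA, and about a quarter as much can allow slow, asymmetric beating in calcium. I could not predict that from the buffer composition, and I know of no established mechanism. The evidence is narrow enough that I would want to locate the limit in my own samples.

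I would therefore not conclude that pCa 4 alone arrests the axoneme, however consistently the six males behaved. I would first compare 50, 100, 150 and 200 µM ATP with and without calcium, keeping ADP at 50 µM. Beating in calcium at the lower levels would show that the stillness depended on the combination. I would then run both treatments at the concentration that keeps the most sperm beating steadily at pCa 4, most likely 50 µM, and report the fraction beating alongside frequency and asymmetry.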